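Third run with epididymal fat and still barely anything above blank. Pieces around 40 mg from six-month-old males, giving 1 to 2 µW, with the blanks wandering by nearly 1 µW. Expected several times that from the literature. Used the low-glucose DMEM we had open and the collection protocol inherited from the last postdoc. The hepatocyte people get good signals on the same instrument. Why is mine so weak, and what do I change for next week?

My best bet is that you have too little active tissue in the vial. Epididymal fat from six-month-old males is mostly lipid, and 25 to 50 µW/g is plausible for it. Check whether your literature values came from younger mice, inguinal fat or stimulated tissue. Hepatocytes produce far more heat, so they can look fine despite blank noise that swamps your signal.

Next week, load about 100 mg per vial, cut with sharp scissors into 5 to 10 mg pieces so oxygen can get in. Keep them covered with medium and leave an air headspace. That should give roughly 2.5 to 5 µW. The blanks need fixing too: use matched volumes of prewarmed medium, check the seals, dry the vial exteriors and let the signal settle fully before setting the baseline. Ask to see the hepatocyte group's blanks. If theirs are flat, suspect your medium or loading, and if they also wander, have the instrument checked.

The next suspect is collection. If the inherited protocol involves ice or long waits, switch to DMEM at 37 °C and load promptly, handling the fat gently. Hours on ice can lower basal heat in brown and inguinal fat even after rewarming, though this is less certain for epididymal fat. Replace the open DMEM as well, since it turns alkaline as it loses CO2. Use a fresh bottle with glutamine, pyruvate and 25 mM HEPES at pH 7.4. Low glucose itself is unlikely to be limiting.

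To separate these in one run, use two or three mice, collecting one pad the old way and the other the new way. Split each between old and fresh medium at equal loading, with blanks for both. Add extra vials with 1 µM isoproterenol and 2% fatty-acid-free BSA, alongside BSA-only controls. A clear response, with similarly low basal values across conditions, means the tissue is healthy and simply quiet. The response alone does not clear the old protocol, because chilled fat may still respond well from a depressed baseline.

Include about 10 mg of brown fat, kept in warm medium, as a positive control. If that is also weak, revisit handling and baseline settings. If only epididymal fat stays too faint, use inguinal fat or younger mice, provided your question allows it.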